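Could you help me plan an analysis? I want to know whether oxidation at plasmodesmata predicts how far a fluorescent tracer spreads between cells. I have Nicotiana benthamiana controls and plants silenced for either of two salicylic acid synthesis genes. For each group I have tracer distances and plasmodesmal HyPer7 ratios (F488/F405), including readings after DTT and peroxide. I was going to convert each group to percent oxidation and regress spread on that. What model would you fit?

Settle the horizontal axis before fitting anything. DTT can drive HyPer7 towards oxidation when salicylic acid is depleted, even with normal resting ratios. Group-specific DTT zeros could therefore push your silenced plants leftwards and create, hide or reverse a slope. This behaviour is known from limited conditions, so test your plants directly.

1. In all three groups, image 10 mM DTT beside mock infiltration at three minutes. Discard any DTT reference that is not below mock.
2. Co-express ascorbate peroxidase targeted to plasmodesmata, with no DTT, and verify it against enzyme-free tissue. Whichever treatment alone reliably gives the greatest decrease supplies Rmin.
3. Obtain Rmax without added peroxidase, three minutes after 10 mM peroxide, checking for a plateau across 0.1–10 mM.
4. Should any group lack a valid floor, give everyone the control endpoints under matched imaging settings, and label the axis wild-type-referenced. That needs similar maxima; otherwise divide ratios by the control mock.
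5. Regress plant-mean spread on 100 × (R − Rmin)/(Rmax − Rmin), or on those relative ratios, allowing for group.

Finally, repeat the fit with raw ratios. A relationship that appears only after calibration points to your references.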